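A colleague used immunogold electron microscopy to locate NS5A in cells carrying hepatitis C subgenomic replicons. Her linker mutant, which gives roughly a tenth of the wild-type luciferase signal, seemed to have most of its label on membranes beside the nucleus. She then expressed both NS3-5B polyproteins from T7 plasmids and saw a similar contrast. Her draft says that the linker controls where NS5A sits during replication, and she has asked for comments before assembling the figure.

The claim needs sections from other replicons that are just as impaired. Weak replication could itself change the labeled membranes, and higher resolution cannot separate that from a linker effect. The plasmid result shows that clustering can occur without replication, but some NS5A mutants cluster under T7 expression and look normal in replicons.

Add two domain II mutants. At fixation, divide each luciferase reading by its four-hour value and then by the corresponding wild-type ratio. Both controls should match the linker mutant on this measure and on NS5A immunoblots. Process them alongside wild type, the linker mutant and a polymerase-dead background sample, at comparable confluence.

In randomly sampled positive cell profiles containing a nucleus, measure each gold cluster's shortest distance to the nuclear envelope. Count clusters separately, summarize by cell and repeat independently.

If the controls resemble wild type, poor replication alone cannot explain the shift. If they also shift, specificity remains unproven. Experience varies among labs and comes from fluorescence imaging, so check the outcome on parallel stained coverslips.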